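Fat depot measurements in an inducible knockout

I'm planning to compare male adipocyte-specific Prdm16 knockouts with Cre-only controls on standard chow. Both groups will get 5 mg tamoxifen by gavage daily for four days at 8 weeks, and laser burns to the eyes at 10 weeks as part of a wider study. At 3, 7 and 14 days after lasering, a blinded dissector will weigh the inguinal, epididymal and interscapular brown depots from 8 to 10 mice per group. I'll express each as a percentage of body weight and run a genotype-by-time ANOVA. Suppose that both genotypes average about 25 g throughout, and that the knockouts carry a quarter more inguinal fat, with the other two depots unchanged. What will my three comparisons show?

I'll put rough weights on this first. A 25 g male might have 250 mg of inguinal fat, so the knockouts would have about 310 mg, or 1.25% of body weight against 1.0%. That 60 mg gap is easy to weigh.

Could dividing by body weight mislead me? I would need knockouts about 20% lighter to create that increase artificially, but both groups average 25 g. The extra fat is only about 0.25% of body weight, so it cannot noticeably distort the other ratios either.

Tamoxifen at roughly 200 mg/kg can temporarily shrink fat, and recovery may continue through my sampling window, about two to three and a half weeks after dosing. Both genotypes receive it, however, so I would expect at most a shared time effect.

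With roughly 20–25% variation between animals and 24–30 mice per genotype across the time points, the standard error of the difference is about 6–7%, against a 25% effect.

I therefore expect a significant genotype main effect for inguinal fat, about a quarter higher in knockouts, and no genotype effect for epididymal or brown fat. A steady difference should give no genotype-by-time interaction, and individual days may miss significance even when the overall inguinal comparison is clear.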